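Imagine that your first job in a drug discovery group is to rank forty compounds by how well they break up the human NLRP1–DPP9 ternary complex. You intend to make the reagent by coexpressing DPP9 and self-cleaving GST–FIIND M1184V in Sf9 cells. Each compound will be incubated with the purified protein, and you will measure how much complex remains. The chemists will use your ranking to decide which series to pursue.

Your ranking means something only if there is ternary complex to break. With those two constructs, the proteins pull down together and coelute, but SEC–MALS reveals essentially DPP9 dimer, because free UPA is in short supply. You could end up ranking effects on weak binary binding, which persists even with Val-boroPro present.

So express UPA separately. Put SUMO directly before residue 1213, letting the cells' proteases generate the native N-terminus, and coexpress this with DPP9 and TEV-cleavable GST–FIIND. Capture by GST, cut with TEV and run gel filtration. Then send 50 µl at 0.5–1.0 mg/ml through Superose 6 with MALS detection. You want a double peak led by a species of roughly 250 kDa, whereas 200 kDa is DPP9 alone.

Not every lab gets the same result, so weigh a small batch made without SUMO–UPA as well. Leave the fusion out only if that batch gives the heavier species and you verify its components. Begin testing compounds once your untreated reagent shows the 250 kDa complex.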